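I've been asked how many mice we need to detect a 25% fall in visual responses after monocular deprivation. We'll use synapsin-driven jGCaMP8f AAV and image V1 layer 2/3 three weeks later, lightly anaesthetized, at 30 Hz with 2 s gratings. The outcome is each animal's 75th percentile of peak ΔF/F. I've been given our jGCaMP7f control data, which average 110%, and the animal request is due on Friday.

I need the right control mean first. Although jGCaMP8f responds more strongly to single spikes, its grating peaks at 30 Hz are only about 0.4 times jGCaMP7f's. Frames miss brief peaks, and fast decay probably limits build-up. So I expect 110% × 0.4 = 44%, making our target difference 11 percentage points instead of about 28. I can't assume the spread shrinks proportionally, and the ratio is only approximate. I'll mark the request provisional and get the mean and between-mouse standard deviation from jGCaMP8f controls at this stimulus and frame rate.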